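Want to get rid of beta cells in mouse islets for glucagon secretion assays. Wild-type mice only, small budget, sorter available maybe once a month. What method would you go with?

I'd treat isolated islets with streptozotocin (STZ) in vitro, titrating carefully. Although it enters beta cells through GLUT2, it spares the other cells only within a narrow dose range. Over 16 hours, about 1 mM can be selective while 1.5 mM can kill nearly the whole islet. It's cheap, needs no sorter, and gives you untreated controls from the same preparation. Expect depletion rather than complete removal, with delta cells remaining.

Rest the islets overnight, then pilot 0, 1, 2.5 and 5 mM STZ for 30 to 60 minutes at 37°C in low-glucose buffer, or 0, 0.5, 1 and 1.5 mM for 16 hours in culture medium. The window may differ with exposure time and between labs. Dissolve it in cold citrate at pH 4.5 immediately before diluting, since it decays quickly at neutral pH, and handle it as a carcinogen. Wash, then culture for two to three days in non-adherent dishes with daily medium changes. The remnants are small and fragile, so pick them by hand.

Choose the lowest dose that cuts insulin content by around 90% while preserving most of the glucagon. Confirm by counting living insulin-positive and glucagon-positive cells per starting islet against vehicle, because hormone trapped in dead cells can mislead you. If alpha cells fall too, lower the dose and accept less depletion, or sort. For secretion, start with 15 to 20 islets in 200 µL for an hour, with BSA and aprotinin, comparing 1 and 10 mM glucose. Include 10 mM arginine as a positive control and normalise to glucagon content. Weak glucose suppression alone needn't mean damage, because it depends partly on signals from neighbouring cells.

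If you need nearly pure alpha cells, use your monthly sort. Beta cells have higher flavin autofluorescence and scatter, so you can separate them without a reporter, then reaggregate the non-beta fraction for two to three days. Pool six to ten mice and check purity by staining. This is also a good way to confirm a key result without STZ exposure.

A single STZ injection of 150 to 200 mg/kg is better for studying alpha cells in diabetes, but it needs animal approval, yields few islets and adds the effects of hyperglycaemia. If you only want to remove insulin signalling, the receptor antagonist S961 on intact islets is simpler than any of these.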